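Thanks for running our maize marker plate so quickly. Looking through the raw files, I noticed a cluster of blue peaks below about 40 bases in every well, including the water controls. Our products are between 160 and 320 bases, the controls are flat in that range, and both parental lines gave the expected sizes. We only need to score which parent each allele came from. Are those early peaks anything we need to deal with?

No, those peaks are harmless, and you can go ahead and score the plate. A blue cluster below about 40 bases is almost certainly leftover FAM-labelled primer, along with free dye and perhaps a little primer dimer. It appears in the water controls because they receive the same primers as every other well, and it is routine in PCR products run without cleanup.

Contamination that mattered would give peaks in your 160 to 320 base range, where your water controls are flat. Both parents also gave the expected sizes, so there is no reason to clean up or rerun anything.

Set each marker's allele bins from the parental peaks on this plate, and restrict allele calling to those marker ranges so that the software ignores the early cluster. You can then score each sample as one parent, the other or heterozygous. If the early peaks make your real ones look tiny, zoom in to roughly 140 to 340 bases and rescale the vertical axis.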